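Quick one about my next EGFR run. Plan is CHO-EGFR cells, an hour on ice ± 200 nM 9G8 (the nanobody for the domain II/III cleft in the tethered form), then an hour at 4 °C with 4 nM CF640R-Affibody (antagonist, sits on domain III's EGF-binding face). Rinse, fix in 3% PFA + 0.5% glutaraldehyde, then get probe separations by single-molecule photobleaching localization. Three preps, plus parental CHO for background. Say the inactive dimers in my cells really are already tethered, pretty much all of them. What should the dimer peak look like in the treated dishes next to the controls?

It should look essentially the same, with the dimer peak at the same separation and holding about the same share of measurements, within your prep-to-prep scatter.

9G8 works by binding the tethered ectodomain and preventing it from extending. If nearly all the inactive dimers are already tethered, it stabilizes the shape they have, leaving almost no extended population to convert. At 200 nM for an hour it should occupy most accessible receptors, but that occupancy gives the probes no reason to move.

Competition with the Affibody would matter if the two shared a site, since both contact domain III. However, 9G8 sits at the domain II/III junction, away from the EGF-binding face, and blocks EGF mainly by preventing extension. The Affibody doesn't need extension to bind, so labelling should be comparable and the dye should report the same position.

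Overlapping peaks are therefore what your model predicts. A reproducible shift or loss with 9G8 would be the result that makes you revisit it.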